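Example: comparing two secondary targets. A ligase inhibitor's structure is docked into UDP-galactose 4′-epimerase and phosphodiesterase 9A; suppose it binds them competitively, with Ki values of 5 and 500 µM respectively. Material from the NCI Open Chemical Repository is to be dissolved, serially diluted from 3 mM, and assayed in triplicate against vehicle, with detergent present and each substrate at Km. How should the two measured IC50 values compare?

We can get the expected values from the competitive relation IC50 = Ki(1 + [S]/Km). With each substrate at its own Km, both constants double, giving 10 µM for the epimerase and 1 mM for the phosphodiesterase.

That relation was built for a soluble, reversible inhibitor whose free concentration equals what we added. Does ours qualify? At 10 µM that is a modest demand, but the weaker target needs compound in solution at millimolar levels. If it precipitated or partitioned heavily into detergent micelles, that curve would flatten or move right. We have been given no sign of either, and the usual trace of detergent helps suppress aggregates while offering little capacity to sequester a millimolar solute. We should still look at the top wells, since 3 mM gives only about 75% inhibition and we will need to constrain the lower plateau when fitting. If 3 mM is the stock concentration and it is diluted substantially into the assay, we will only obtain a lower limit for this IC50.

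Next, is the repository powder what we docked? A wrong compound would invalidate the prediction, but that is an exception we have no particular reason to expect, and LC-MS would readily check it. Ordinary salt, water or inert impurities matter much less. At 80% content, both apparent IC50 values rise by a quarter, and their ratio stays the same because we use one stock. An active impurity would have to be selective and potent: at 1% abundance, it would need an IC50 near 10 µM against the phosphodiesterase to rival the parent. That is possible, but nothing here suggests it.

So we expect IC50 values of about 10 µM for the epimerase and about 1 mM for phosphodiesterase 9A, preserving the hundredfold difference in Ki, with the millimolar value the less precisely determined.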